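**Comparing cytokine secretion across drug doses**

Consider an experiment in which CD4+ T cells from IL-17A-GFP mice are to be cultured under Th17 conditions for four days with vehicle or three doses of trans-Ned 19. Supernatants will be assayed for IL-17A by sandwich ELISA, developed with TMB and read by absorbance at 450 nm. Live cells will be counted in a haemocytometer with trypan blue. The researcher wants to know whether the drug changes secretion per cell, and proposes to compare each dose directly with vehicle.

The direct comparison is appropriate. Trans-Ned 19 calls for extra care when these cells are scored by flow cytometry, where it contributes signal to the GFP channel even with the UV laser off. Negative cells that pass a cutoff drawn on vehicle are then recorded as positive, which is the reason for examining drug-treated cells without the reporter in such work.

Here, the measurement is the absorbance of an enzyme product, and the cells are counted under ordinary transmitted light. Neither value involves fluorescence or a gate. The GFP carried by the cells plays no part in the result, so dose-matched fluorescence controls would have nothing to correct.

Subtract the plate blank, fit the IL-17A standards, and read each sample from the curve, diluting any that exceed its range. For each culture, calculate

IL-17A per live cell = (measured concentration × dilution factor × culture volume) / live cell count.

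Keep the solvent concentration and harvest time equal across cultures, and use cells from separate mice as replicates. Then compare each dose with vehicle, as proposed.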